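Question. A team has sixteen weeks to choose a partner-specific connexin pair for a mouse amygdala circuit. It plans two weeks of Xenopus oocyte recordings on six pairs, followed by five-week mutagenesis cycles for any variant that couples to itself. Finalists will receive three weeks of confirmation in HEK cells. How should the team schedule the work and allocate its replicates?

Model answer. The costliest step is triggered by a result from outside the intended host, while the more relevant test comes last. Where behaviour differs between hosts, that order spends time correcting faults that the application might never encounter. Extra replicates of the early test only make its answer more precise.

Here, each oocyte positive commits five weeks, so the schedule may overestimate the redesign needed. An engineered connexin can couple with itself in oocytes although no self-coupling is detectable in mammalian cells or animals. Neither the reason nor the frequency is known, so the team should keep time for redesign but release it only on mammalian evidence.

The HEK work should move to the start and be lengthened to cover all six pairs, with oocytes used alongside for gating and rectification. Allow about six flow cytometry docking replicates per pairing, with localization checks, then about ten dual patch recordings per condition in Cx43/Cx45 knockout cells. Compare currents with untransfected pairs by rank-sum tests corrected for multiple comparisons. Spend spare replicates wherever the uncertainty still admits a leak that would matter, and book mutagenesis only for variants with unwanted coupling in mammalian cells.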